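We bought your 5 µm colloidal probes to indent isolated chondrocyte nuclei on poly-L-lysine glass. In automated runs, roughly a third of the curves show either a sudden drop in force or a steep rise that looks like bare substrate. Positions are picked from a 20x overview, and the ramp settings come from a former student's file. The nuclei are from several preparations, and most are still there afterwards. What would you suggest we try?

The likeliest cause is that the probe is landing off centre. Chondrocyte nuclei are not much larger than the sphere, so a contact on the shoulder can slip, giving a force drop, while a miss hits glass. We suggest trying these in order:

1. Recalibrate the optical alignment to the sphere itself, which may sit back from the cantilever end. Pick centres at 40x or higher, in batches of about five to limit drift. If ten manually centred nuclei give clean curves with your existing settings, targeting is the problem.
2. Check the inherited ramp, since excessive force can push nuclei aside, rupture them or compress them against the glass. Calibrate this cantilever, then start with a 0.5 to 1 nN trigger at 1 to 2 µm/s, fitting only the first 10% of nuclear height. Retract at least 5 µm above the tallest nucleus before moving sideways.
3. Compare images before and after indentation, because nuclei that remain attached may still roll or shift. If they do, use fresh poly-L-lysine and allow 20 to 30 minutes for attachment without BSA or serum.

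If failures persist, run a coarse, low-force map over each nucleus and indent its highest point, or confine the nuclei in shallow microwells. Exclude both abnormal curve types from your fits, and tally them by preparation, as clustering would suggest isolation damage or a size difference. If the worst preparations were frozen in glycerol, check their width and height against fresh nuclei, since they may have stayed shrunken and be easier to miss.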